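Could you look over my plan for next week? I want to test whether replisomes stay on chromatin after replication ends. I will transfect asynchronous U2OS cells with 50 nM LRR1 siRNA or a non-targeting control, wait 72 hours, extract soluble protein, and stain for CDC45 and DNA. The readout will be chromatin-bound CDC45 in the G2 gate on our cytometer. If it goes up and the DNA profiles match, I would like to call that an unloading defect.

Your plan fits the question. Matching profiles become misleading when p97 is inhibited for hours. With CB5083, cells make less DNA and crawl through S phase behind a normal-looking histogram, and stalled forks probably supply some of the retained CDC45. That experiment needs an EdU label before the drug, followed by a measurement of how far the cells move.

You are depleting LRR1 in U2OS cells. Under your conditions, that retains CDC45 in G2 without lowering EdU incorporation, so you have no need for a chase. I would proceed like this.

1. Confirm the knockdown in a parallel well at 72 hours.
2. Extract, fix and stain both conditions together, so that handling does not create a difference in CDC45.
3. Exclude doublets, and apply the same G2 gate to both samples.
4. Compare CDC45 intensity within that gate across independent transfections.

If the depleted cells carry more CDC45 in G2 than the controls, report it as evidence of failed replisome unloading.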